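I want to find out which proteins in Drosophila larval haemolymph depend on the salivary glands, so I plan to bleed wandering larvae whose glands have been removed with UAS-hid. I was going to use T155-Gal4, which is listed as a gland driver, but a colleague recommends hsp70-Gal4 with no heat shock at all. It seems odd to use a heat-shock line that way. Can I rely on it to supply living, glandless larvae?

Yes, with the right insertion and a pilot. T155-Gal4 with UAS-hid leaves no surviving larvae, as do AB1-, C147- and 34B-Gal4, most likely through expression in tissues the animal needs. Left unheated, the third-chromosome, GawB-derived hsp70-Gal4 is detectably active only in the glands, throughout larval life. With hid it gives larvae that lack detectable glands and can pupariate. Another insertion or hid stock might behave differently, so test the ones you will use.

Cross the driver to a stock carrying UAS-hid and UAS-GFP.nls, and separately to the reporter alone. Rear about 50 hatchlings from each cross on fresh, moist yeast paste at 25°C, staying below 30°C to be safe from body-wide induction. Inspect a few siblings at each instar and count the puparia. Search for green nuclei outside the glands in the reporter-only larvae, because hid can erase the cells that would show them.

Order that hsp70-Gal4 line in place of T155, and start bleeding once expression is confined, the glands are gone and enough animals survive.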